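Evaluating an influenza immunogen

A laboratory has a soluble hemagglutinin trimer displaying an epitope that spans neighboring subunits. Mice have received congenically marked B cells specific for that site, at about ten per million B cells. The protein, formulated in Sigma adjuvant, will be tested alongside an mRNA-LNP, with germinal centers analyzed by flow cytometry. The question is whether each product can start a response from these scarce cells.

Most investigators would inject both products into muscle to keep the comparison fair. That choice can hide an active protein. Soluble HIV Env apex trimer in this adjuvant can prime rare precursors intraperitoneally while doing almost nothing at the same dose intramuscularly. Loss of trimer structure is a possible, untested cause. Whether hemagglutinin shares the problem is uncertain, so pilot both routes.

Make intraperitoneal delivery the main test of the protein. Mix 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, and inject it 24 hours after cell transfer. Give a second group 10 μg of mRNA-LNP in the thighs, and a third group intramuscular protein as a route control. On day 13, take spleens from the first group and inguinal nodes from the others. Express donor cells as a percentage of germinal center B cells, verifying specificity with antigen and epitope-knockout probes.

A specific splenic response establishes that the protein can prime, even if the third group is blank. Its size relative to mRNA reflects the entire regimen.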